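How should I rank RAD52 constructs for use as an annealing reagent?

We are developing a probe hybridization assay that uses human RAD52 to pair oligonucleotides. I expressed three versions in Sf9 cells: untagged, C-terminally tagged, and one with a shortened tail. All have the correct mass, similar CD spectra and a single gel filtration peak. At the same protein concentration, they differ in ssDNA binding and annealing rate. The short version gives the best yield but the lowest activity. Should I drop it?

Most people would recheck the concentrations and keep the fastest construct. That may only rank the mixtures in the tubes. RAD52 can form open rings and closed, eleven-subunit rings, which your checks will not distinguish. Closed rings can bind ssDNA roughly tenfold more weakly, anneal less well and lack RPA stimulation, and shortening the tail can enrich them. Experience differs among labs, with some preparations entirely closed, so test yours.

1. Run each construct on Resource S in 25 mM HEPES pH 7.0 with reductant, using a 0.2–0.6 M NaCl gradient. Expect open rings first.
2. Identify the peaks from electron microscopy class averages. Tags and deletions shift elution, and mass photometry cannot tell open from closed.
3. If both forms appear, fit two Gaussians to the absorbance trace. Report the open fraction, f = A₁σ₁/(A₁σ₁ + A₂σ₂), where A is height, σ is width and peak 1 is open.
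4. To collect them, hold the salt where the first peak elutes, about 0.28 M for untagged wild type, for five column volumes before resuming. Gel-filter the pools separately, and rerun stored material to check stability.
5. Compare the same form across constructs, preferably open. This is the decisive step. Match ring concentrations using ten subunits per open ring and eleven per closed ring. These values are nominal in dilute assays, where smaller species can outnumber rings.
6. Measure annealing in magnesium-containing buffer with and without RPA. Use strands near 70 nucleotides, because 40-mers will miss the stimulation. Begin with about 0.3 nM strands and RPA, and titrate from below one ring per strand, as excess RAD52 inhibits.

If the short construct catches up, its deficit points to ring closure, and its open pool may serve you well. If it still lags, the missing residues may have another role, which needs a direct binding test.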